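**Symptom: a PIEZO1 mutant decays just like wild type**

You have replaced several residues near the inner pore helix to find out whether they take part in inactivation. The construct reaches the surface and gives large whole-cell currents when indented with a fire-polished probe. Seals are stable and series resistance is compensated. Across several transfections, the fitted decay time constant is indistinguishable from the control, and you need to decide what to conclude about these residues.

**Possible cause:** The probe holds its position, but the cell relaxes and can shed more than half the force within tens of milliseconds. Channels probably deactivate as a result, so the current falls even if inactivation is badly impaired. Recording more cells will not correct this.

**Remedy:** Use pressure clamp on this construct and every other apparent negative.

1. Record cell-attached patches from mutant and matched wild type. Zero the resting potential with a high-potassium bath and hold at −60 mV.
2. Deliver 500 ms suction steps in 5 mmHg increments to about −80 mmHg. Precede each with +5 mmHg for one second. Recovery can take ten seconds.
3. Fit normalised peaks with I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, P50 is the midpoint and k is the slope factor. This reveals sensitivity shifts.
4. Choose three near-saturating pressures, typically −50 to −60 mmHg, and average peak divided by end-of-step current. Compare the groups statistically. Rough guides are 5 for wild type and 2 for impaired channels.
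5. Because patches also adapt, test availability. Give a −60 mmHg pulse, allow recovery, and repeat it immediately after 500 ms at −20 mmHg. Divide the second peak by the first. Inactivated channels resist reopening, so expect wild type to lose about half and impaired mutants much less.
6. Deliver trains of six 250 ms pulses at −60 mmHg, varying gaps from 50 to 1000 ms across trains. Wild-type peaks shrink progressively. Stable peaks mean little inactivation or very fast recovery.

**Interpretation:** Call inactivation normal only if suction decay and availability both match wild type. With poking alone, leave the residues' role open. Name the stimulus, since poke and stretch may engage different pathways.

**Limits:** Deactivation's contribution is inferred, and results across laboratories are mixed. Check by running a known inactivation mutant through both assays. This procedure may not suit poorly stretch-responsive channels such as PIEZO2.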